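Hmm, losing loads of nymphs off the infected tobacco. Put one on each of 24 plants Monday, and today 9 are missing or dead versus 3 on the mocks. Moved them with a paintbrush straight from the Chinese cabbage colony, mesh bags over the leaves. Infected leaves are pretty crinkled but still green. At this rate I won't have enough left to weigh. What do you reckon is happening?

My best bet is that the nymphs are struggling with the jump from cabbage to tobacco, then wandering off or escaping, with infected leaves being harder to settle on. The infection may really matter, but assuming 24 mocks too, 9 versus 3 is only suggestive.

Search the bags, leaf folds and ties with a hand lens today, and score dead and missing separately. That's the quickest way to separate these causes:

1. The host switch is too abrupt. Shriveled bodies on the leaf or in the bag suggest they never settled. Even green peach aphids can do poorly on tobacco unless the clone is adapted to it. Rear them on healthy tobacco for two or three generations, or borrow a tobacco-adapted colony if they won't establish.

2. They're hiding or escaping. Suspect this if there are no bodies, since crinkled leaves offer cover and make bags fit badly. Use fine organza, sealed around the petiole with foam or cotton wool.

3. The brush is injuring them. This usually kills within a day and should affect both groups, so it would only explain the background losses. Cage two or three adults on each leaf overnight, then remove them and leave their newborns.

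4. Infected leaves really are worse hosts. Nymphs stuck to hairs point to the leaf surface, while those that settle and die days later suggest poor sap or defenses. If the gap persists after the other fixes, that's a result, so analyze survival alongside weight.

Keep this run going, since 15 infected plants with nymphs may still give a useful comparison. Don't mix replacements into it, and remember that weighing only survivors can understate the harm.

Next time, leave five newborns per plant on leaves of the same position, check daily, and weigh at day five or six, before they reproduce. Use mean survivor weight per plant, so one lost nymph no longer costs you a replicate.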